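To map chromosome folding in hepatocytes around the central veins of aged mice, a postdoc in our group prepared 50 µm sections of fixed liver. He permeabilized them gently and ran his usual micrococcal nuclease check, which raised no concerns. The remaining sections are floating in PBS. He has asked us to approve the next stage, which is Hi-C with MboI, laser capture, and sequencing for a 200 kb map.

He should cut new sections at 8–10 µm before going further. At 50 µm, micrococcal nuclease can digest liver well while MboI digests it poorly, so his check does not show that the Hi-C will work. MboI is larger and may move less freely through crosslinked tissue, although that explanation is untested.

Thick slices and gentle detergent protect the tissue at the expense of the cutting that Hi-C requires. That protection is unnecessary, because suitably fixed thin sections survive even hot SDS.

He should start from small blocks fixed for 4 h at 17°C in 1% paraformaldehyde and quenched with glycine. His nuclease assay remains useful here, since a clear nucleosomal ladder indicates that the tissue is not overfixed. He should then section in ice-cold PBS, with the vibratome initially at 0.5 mm/s and an amplitude of 0.75 mm.

The thin sections go into lysis buffer containing 0.2% Tween-20 for 20 min on ice. Next come 1 h in 1.2% SDS at 65°C and 15 min in 1% Triton X-100 at 37°C. He should keep the full hour, as it helps digestion. MboI follows overnight at 37°C, then a 2 h biotin fill-in at 37°C and an 8 h ligation at 25°C.

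Before using the laser, he should run untreated, digested and ligated DNA side by side. MboI should move the DNA down into a smear, and ligase should bring back a tight band near the top. Including his 50 µm sections is worthwhile, since the thickness limit has only narrow, gel-based support.

Finally, he can stain and capture at least 600 nuclear profiles. Most nuclei will be sliced, so this amounts to about 300 diploid equivalents, or 1.8 ng at 6 pg each, which supports roughly 200 kb resolution. In a good library, about two-thirds or more of deduplicated pairs will be valid, and around 80% of those will lie within chromosomes.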